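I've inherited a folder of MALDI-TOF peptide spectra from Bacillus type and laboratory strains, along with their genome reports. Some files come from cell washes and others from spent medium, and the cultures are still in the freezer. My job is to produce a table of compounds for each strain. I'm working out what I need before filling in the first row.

Copying the genome reports would overfill my table, because reference strains can carry a signature lipopeptide's cluster without detectable product. Each entry needs chemical evidence from that very strain. I'll regrow them beside known producers to check that the preparation works. Pumilacidins mostly remain on cells, so I'll judge them from the washes. Spent medium commonly shows bacillibactin, which settles nothing about them. If controls and protein fingerprints pass, anything missing across media, times and fractions becomes "not detected under these conditions." I still can't exclude traces.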